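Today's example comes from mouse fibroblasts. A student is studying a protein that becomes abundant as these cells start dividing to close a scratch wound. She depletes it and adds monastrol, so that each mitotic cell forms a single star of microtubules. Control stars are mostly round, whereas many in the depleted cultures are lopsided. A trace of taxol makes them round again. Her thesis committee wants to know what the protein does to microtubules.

You may have read that this pattern goes with fast plus-end growth, so you will want to say that she removed a brake. But removing a protein that helps build microtubules can give the same picture, taxol rescue included. We understand too little about why asters become lopsided to read direction from their shape. More siRNAs would only help show that she hit the right target.

So what should she do? First, she scores asymmetry after three hours in 70 µM monastrol, with and without 2 nM taxol. A rescued increase means involvement in spindle microtubule dynamics, direction unknown.

Second, she ices control and depleted cells for an hour, adds warm medium, and fixes a time course, measuring prometaphase spindle volume from z-stacks. Slower recovery suggests that the protein supports assembly. She needs time zero, because microtubules that survive the cold give a head start.

Third, she mixes 1 µM purified protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, choosing a concentration where buffer and BSA controls stay unassembled. She follows absorbance at 340 nm and looks for filaments by microscopy, since aggregates and bundles scatter light too. To look for inhibition, she raises tubulin until controls assemble.

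Fourth, she polymerises 12 µM tubulin for an hour without taxol, titrating protein up to about 5 µM. She chills for 30 minutes, spins cold, and compares pellet/(pellet + supernatant) with buffer controls. A larger fraction indicates stabilisation.

She names a role when cells and biochemistry agree, whatever the asters suggested. Claims about plus-end speed also need mitotic EB3 tracking, because bulk assays blend nucleation, elongation and stability.

The evidence for this warning is thin, comes from human cells, and varies between laboratories. Check it in your own system by setting aster shape beside comet speed.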